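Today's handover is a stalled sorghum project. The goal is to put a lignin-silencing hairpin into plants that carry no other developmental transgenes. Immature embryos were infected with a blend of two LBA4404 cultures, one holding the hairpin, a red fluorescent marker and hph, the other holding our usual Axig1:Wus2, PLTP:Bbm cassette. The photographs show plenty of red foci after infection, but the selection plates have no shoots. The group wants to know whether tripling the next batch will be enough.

I doubt that it will. Red foci tell me that T-DNA arrived, but nothing about whether those cells were prompted to form embryos. Our usual cassette earned its reputation in cells that made their own WUS. In this blend, a hairpin-only cell depends on protein from the cells beside it, and the weak Axig1 promoter probably supplies too little. Tripling the batch would repeat that shortage on more plates.

My recommendation is to replace the second culture with one carrying PLTP:Wus2 and PLTP:Bbm. What matters is the strong promoter on Wus2, since Bbm already has one. I will use 90% hairpin culture and 10% morphogene culture at equal density, and select only for the hairpin's marker. Shoots then get PCR for the hairpin, hph and both morphogenes. I expect to throw out a third to a half of hairpin-positive plants as morphogene carriers.

This diagnosis is likely rather than proven. Splitting one embryo harvest between the old and new vectors, under the same selection, will let me check it before scaling up.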